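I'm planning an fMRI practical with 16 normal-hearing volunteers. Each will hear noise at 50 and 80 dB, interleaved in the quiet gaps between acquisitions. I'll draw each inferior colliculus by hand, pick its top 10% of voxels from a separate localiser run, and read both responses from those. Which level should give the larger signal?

Best answer: A few voxels inside one kind of boundary can be a shaky basis for comparison, since error bars don't include the effect of choosing that boundary. With tinnitus patients and controls, an increase seen in hand-drawn colliculi can go away under a template with a fixed voxel set. There, each side of the comparison has its own brains and outlines, and the method can shift one side more.

You have no such division. Each volunteer supplies both responses from exactly the same voxels, chosen independently of either measurement. Neither level can receive a more generous outline or a luckier selection.

Expect the larger response at 80 dB, because collicular activity grows with sound level over this range. Draw the outlines as planned, calculate percent signal change, and run a paired comparison.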